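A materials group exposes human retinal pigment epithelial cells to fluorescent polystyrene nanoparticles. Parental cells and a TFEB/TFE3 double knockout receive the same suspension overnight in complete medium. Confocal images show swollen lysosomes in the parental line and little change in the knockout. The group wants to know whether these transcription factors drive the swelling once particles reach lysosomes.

Swelling arises in two stages. A dose D produces an internal load L, which produces a response R. In the simplest case, L = uD and R = sL, where u describes accumulation and s describes sensitivity. At equal doses:

R(knockout)/R(parental) = [u(knockout)/u(parental)] × [s(knockout)/s(parental)].

The group wants the second ratio, but the first need not equal one. Even when fed, fibroblasts lacking TFEB and TFE3 can accumulate less dextran and gain no detectable cholesterol from liposomes. That evidence is limited and laboratories disagree, so check these epithelial cells directly.

To cancel u, make L equal. Run several doses and times, going higher for the knockout. Wash, measure internal particle fluorescence per milligram of protein, subtract the vehicle value, and confirm lysosomal localization. Choose concentrations that give both lines the same loads over the same duration.

Remeasure load alongside swelling, then fit response = genotype + load + genotype × load where loads overlap. One shared curve points to delivery, whereas separate curves support a role after entry. Without overlap, the question remains unresolved.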